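Anyone studying nanoparticle uptake would assume that fucoidan, a scavenger receptor blocker, can only reduce what macrophages swallow. Yet I read that at saturating doses without serum, it can increase uptake of bare polymer particles. Nobody knows why, but the increase may conceal the receptor's role in taking up protein-coated ones.

My other reading was on dendrites. Blockers of T-type calcium channels lower the local voltage spike as well. A smaller spike should open fewer channels of other kinds, so the calcium that disappears probably overstates the T-type share. The two cases have a pattern in common: the subtraction reports everything the drug does, under one target's name.

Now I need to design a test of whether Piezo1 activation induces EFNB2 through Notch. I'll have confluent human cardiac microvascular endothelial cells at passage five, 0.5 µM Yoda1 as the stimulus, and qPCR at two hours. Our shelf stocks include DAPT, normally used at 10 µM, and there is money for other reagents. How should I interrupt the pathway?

I would also be subtracting a blocked response from an intact one, and any disturbance of another input would land in the difference. Calcium entry is my equivalent of the spike, because it drives what follows. Analogy can't give me the direction, as fucoidan shows, but DAPT at this dose appears to reduce Yoda1-evoked entry by about 30%. Losing a third of the induction could therefore make me call EFNB2 Notch-dependent in error.

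I'll cross vehicle and Yoda1 with vehicle, DAPT and 5 µM GI254023X, an ADAM10 inhibitor that suppresses Notch1 cleavage with no detectable calcium loss. I'll blot cleaved Notch1 at 30 minutes and include HES1 as a positive control transcript. Since the 30% rests on little evidence, parallel fura-2 wells will get identical doses and timing. I'll infer pathway dependence if induction also falls under a block that leaves calcium intact.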